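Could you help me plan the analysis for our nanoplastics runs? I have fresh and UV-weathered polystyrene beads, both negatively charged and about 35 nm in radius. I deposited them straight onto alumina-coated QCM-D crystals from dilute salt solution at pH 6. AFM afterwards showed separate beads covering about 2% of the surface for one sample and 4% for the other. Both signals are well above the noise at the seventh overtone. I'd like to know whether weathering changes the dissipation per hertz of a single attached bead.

You can use the conventional extrapolation of the acoustic ratio. The thing I checked first was how your beads are attached. Had they been standing off the crystal on spacers, long-range flow interactions would make ΔD grow roughly as |Δf|^0.85, and an intercept would depend on the range you fitted. You deposited them straight onto alumina, so that concern does not apply.

Start by setting Δf and ΔD to zero just ahead of each deposition. Keep to the seventh overtone and normalize it the same way in every file.

Next, calculate ΔD/|Δf| along each trace, skipping the unstable values at the very beginning. Fit ΔD/|Δf| = R₀ + m|Δf|. Your coverages are below the roughly 5% at which the frequency response turns nonlinear, so the rest of each deposition curve should be usable. Look at the residuals to confirm that a line fits.

Finally, compare R₀ for fresh and weathered beads, taking the uncertainty from repeat depositions. This intercept is the single-bead value you want, and it allows for the unequal loading.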